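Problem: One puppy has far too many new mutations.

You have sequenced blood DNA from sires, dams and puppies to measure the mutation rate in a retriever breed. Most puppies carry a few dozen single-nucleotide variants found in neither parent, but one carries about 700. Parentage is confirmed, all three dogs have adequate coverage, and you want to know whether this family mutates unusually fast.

The usual response is to validate the variants in the puppy, but inherited variants validate too. If a clone with a deletion has taken over one parent's blood, alleles transmitted from the missing segment look new, even at acceptable depth.

Plot the calls along the chromosomes. True hypermutation is scattered. If they pile up in one region, compare each parent's heterozygous-to-homozygous genotype ratio there with other dogs', and look for stray alternate reads. If a parent has lost heterozygosity, mask the region and recount. An ordinary remainder gives no evidence of faster germline mutation.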